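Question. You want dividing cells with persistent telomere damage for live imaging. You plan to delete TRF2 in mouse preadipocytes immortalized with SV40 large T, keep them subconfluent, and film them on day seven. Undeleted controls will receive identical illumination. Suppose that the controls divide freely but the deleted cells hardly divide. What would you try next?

Model answer. Light damage alone is an unlikely explanation, because the equally illuminated controls divide.

The design relies on a safeguard that has been weakened rather than removed, and a modest residue can sustain a sensitive response. Thus LKB1's "kinase-dead" K78I mutant still restores gene expression, probably using residual activity. Here, prolonged damage may activate p53 despite large T. Dismissing p53 would send us hunting prematurely for a new checkpoint.

Mouse fibroblasts carrying large T are not p53-null: TRF2 deletion induces p53 targets and halts them, probably because restraint is incomplete. In preadipocytes this is a suspicion to test. Measure Cdkn1a, Mdm2 and Gdf15 by quantitative PCR against undeleted cells, requiring agreement because Cdkn1a has other inducers. If they rise, delete the p53 gene and repeat. Division should improve if p53 causes the arrest, though that outcome isn't assured.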